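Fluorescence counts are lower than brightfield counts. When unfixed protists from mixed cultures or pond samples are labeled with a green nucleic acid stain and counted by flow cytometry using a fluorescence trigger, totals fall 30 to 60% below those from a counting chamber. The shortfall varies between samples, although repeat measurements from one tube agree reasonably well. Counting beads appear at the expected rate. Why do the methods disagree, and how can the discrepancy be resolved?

Most likely, many live cells stain too weakly to cross the fluorescence threshold. Walls, pellicles and dye efflux differ between species, so the shortfall follows community composition. Normal bead counts verify the volume analyzed, but not cell detection or recovery.

The quickest test is to count one stained sample in the chamber under both brightfield and epifluorescence, then follow the result:

1. If many cells are dim, fix the staining. Check that the dye is permeant, since SYTOX Green excludes live cells. For total counts, fix with 0.25 to 0.5% glutaraldehyde for 15 minutes, then stain with SYBR Green I at 1:10,000 for 15 minutes in the dark. Recount afterward, because fragile species can burst.
2. If all cells are bright, check whether the cytometer histogram is cut off at the threshold. Lower it against a stained, filtered blank, or trigger on scatter and gate on green or chlorophyll fluorescence.
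3. If the population clears the threshold, suspect settling, clumping or loss of large cells. Mix gently just before acquisition, include off-scale events, and compare chamber counts before and after any strainer.
4. If the unstained objects are empty walls or detritus, exclude them from the chamber count.

Validate the revised method on a dilution series of one culture. For pond samples that still disagree, count small cells by cytometry and large or colonial forms in Lugol's-fixed settling chambers.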